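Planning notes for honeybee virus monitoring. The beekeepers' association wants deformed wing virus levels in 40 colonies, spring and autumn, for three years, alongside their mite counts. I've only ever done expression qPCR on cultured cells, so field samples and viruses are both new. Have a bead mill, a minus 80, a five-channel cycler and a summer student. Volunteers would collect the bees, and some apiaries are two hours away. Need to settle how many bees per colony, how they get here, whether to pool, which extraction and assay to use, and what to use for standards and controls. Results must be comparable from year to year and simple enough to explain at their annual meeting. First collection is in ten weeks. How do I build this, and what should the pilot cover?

I'll test one pool of 30 workers per colony by RT-qPCR, keeping colonies separate to match the mite counts. Volunteers will collect 60 brood-frame bees (half as backup), avoiding the queen, in the same fortnights each year, recording same-day mite counts and treatment dates. Bees can travel live in ventilated cages with fondant, then go straight into the minus 80. Dry ice is my fallback, since RNA degrades quickly in dead bees.

I'll bead-mill each pool, column-extract a fixed aliquot and run published one-step probe assays for both DWV-A and DWV-B, since either can dominate. Bee actin will check sample quality, and an MS2 spike will check recovery and inhibition. Unlike my expression work, this needs absolute standards: quantified RNA transcripts in six or seven tenfold dilutions. Each plate also gets an extraction blank, a no-template control and a calibrator, frozen now in three years' worth of single-use aliquots.

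Weeks one to four are for ordering and validation, aiming for 90 to 110% efficiency and matching singleplex and multiplex results. In weeks five to eight, I'll pilot six colonies spanning low to high mite counts, comparing duplicate pools, immediate freezing against the longest journey, and neat against tenfold diluted RNA. That leaves a fortnight to fix the protocol and train everyone.

For the meeting, I'll plot log copies per bee against mites, shaded low, medium and high.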